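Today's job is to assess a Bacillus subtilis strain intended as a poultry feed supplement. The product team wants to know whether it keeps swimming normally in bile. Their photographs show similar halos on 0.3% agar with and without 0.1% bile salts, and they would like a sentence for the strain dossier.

Most people would compare diameters and write "unaffected". But bile can loosen agar this dilute, so easier passage might be masking impaired swimming. Evidence across bile preparations is thin, so I will check ours by comparing bead sinking in sterile gels at incubation temperature.

Moving washed, bile-grown and untreated cells onto plain plates would equalise the gel, but any impairment might vanish during the run. My dossier sentence will therefore depend on videos of cells grown and held in broth with or without bile, comparing speed and motile fraction.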